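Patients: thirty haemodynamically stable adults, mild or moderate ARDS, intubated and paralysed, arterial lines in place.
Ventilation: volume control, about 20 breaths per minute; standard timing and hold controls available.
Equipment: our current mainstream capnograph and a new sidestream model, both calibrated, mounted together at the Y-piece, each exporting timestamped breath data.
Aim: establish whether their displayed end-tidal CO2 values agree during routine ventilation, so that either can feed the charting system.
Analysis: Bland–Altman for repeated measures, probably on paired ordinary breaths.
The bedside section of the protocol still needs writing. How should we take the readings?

Each monitor displays its own estimate of carbon dioxide at the end of expiration, after its own sampling and processing. You want to know whether one displayed number can replace the other in the chart during routine ventilation. Here the thing registered and the thing of interest are very nearly the same.

Does it matter that end-tidal values in ARDS can fall well below arterial CO2? It would if you were estimating arterial or alveolar values, but both devices face the same gas and you are only comparing them with each other. Blood gases would answer a different question, however convenient the arterial lines are.

Would an expiratory pause give a cleaner reading? At 20 breaths per minute, with a sloping expiratory plateau, the slower sidestream response may underestimate the peak. Longer expiration might narrow that gap, but the gap is part of what the chart would receive. A hold also stops flow, allowing the sidestream device to draw in circuit gas. Either manoeuvre would measure agreement under conditions you do not intend to chart.

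Are the two readings really from the same gas? Mounting both at the Y-piece takes care of location, and both are calibrated. Paralysis and haemodynamic stability limit breath-to-breath variation. The sidestream value does arrive later because gas must travel along the tubing, so pairing by nearest timestamp could match neighbouring breaths. The exports allow that to be handled without disturbing ventilation.

Could hundreds of breaths exaggerate precision? They would if treated as independent, but your repeated-measures analysis accounts for clustering within the thirty patients. The resulting limits will apply to patients and settings like these.

Take the readings from paired ordinary breaths, as you proposed. Record both devices simultaneously for the same fixed period in each patient, say ten minutes, at the prescribed ventilator settings and without holds or timing changes. As the one precaution, align the exports for any clock offset and the sidestream delay so that each pair refers to the same breath, then analyse the values as displayed.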